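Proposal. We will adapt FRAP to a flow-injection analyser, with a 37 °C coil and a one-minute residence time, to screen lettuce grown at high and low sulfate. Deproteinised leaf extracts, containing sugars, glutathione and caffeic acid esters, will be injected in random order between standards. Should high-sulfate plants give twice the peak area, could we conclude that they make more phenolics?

Review. Instrument drift is the obvious worry, but random order and bracketing standards take care of it.

More troubling is that one signal is assigned to one class of compounds while the treatment may change another. Reactants sharing a solution can amplify each other's responses, so even a weak responder may control the result.

Sulfate supply can raise glutathione. In room-temperature cuvette FRAP, two moles of a barely responsive thiol per mole of phenol can double the reading, or nearly quintuple it for cysteine with caffeic acid. The chemistry is unsettled, and simple recycling arithmetic tends to predict too little. I suspect a similar bias in your analyser, which would pass off extra thiol as phenolic synthesis.

Please inject caffeic acid and glutathione separately and at thiol ratios of 1:1, 2:1 and 4:1, matching final concentrations. If mixtures exceed their sums, pretreat extracts with mercury(II) acetate, titrating to the clear plateau near 2.5 moles per mole of thiol, and collect the highly toxic outflow. Require an unchanged blank and masked standards within about 10% of phenol alone before comparing the plants.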